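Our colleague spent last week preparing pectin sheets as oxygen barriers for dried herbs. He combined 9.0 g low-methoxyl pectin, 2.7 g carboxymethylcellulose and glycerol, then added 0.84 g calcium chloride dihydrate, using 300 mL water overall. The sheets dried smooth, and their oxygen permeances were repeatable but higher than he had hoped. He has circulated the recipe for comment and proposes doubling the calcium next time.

Replace the chloride with 1.07 g anhydrous calcium propionate, using 1.27 g per gram of dihydrate so that the calcium dose stays the same. Calcium acetate monohydrate, at 1.01 g, is the fallback.

Chloride acidifies such blends to roughly pectin's pKa of 3.5, so about half the potential binding sites remain protonated. Doubling it would not correct the acidity and could crack the sheets. The weakly basic salts give a pH around 4.4–4.8 and generally a better oxygen barrier at similar strength, most likely because more sites can crosslink.

He should dissolve the salt in 75 mL of his water, feed it into the briskly stirred blend at 75 °C, and continue stirring for half an hour. Once it cools, he should confirm the pH rise. The liquid may be up to twice as viscous, so a blade set to 1.2 mm can help with spreading. Drying takes 18 hours at 40 °C.

Experience elsewhere is mixed, and his glycerol may alter the gain. Before adopting the change, he should compare permeance times thickness for several new and original sheets at the humidity the herbs will encounter.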